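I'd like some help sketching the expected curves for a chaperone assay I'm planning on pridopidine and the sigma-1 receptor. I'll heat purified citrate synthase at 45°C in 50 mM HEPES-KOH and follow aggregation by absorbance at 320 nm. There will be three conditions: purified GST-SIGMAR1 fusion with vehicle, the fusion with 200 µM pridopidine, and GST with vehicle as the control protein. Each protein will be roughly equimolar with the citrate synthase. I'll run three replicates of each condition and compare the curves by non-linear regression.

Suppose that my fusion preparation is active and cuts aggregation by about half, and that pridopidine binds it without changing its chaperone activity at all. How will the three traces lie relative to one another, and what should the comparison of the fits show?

The signal at 320 nm is turbidity from aggregating citrate synthase, so anything else that absorbs, scatters or changes aggregation could separate the traces.

Pridopidine is present in only one condition, so a direct effect would look like altered chaperone activity. However, its chromophore is a simple phenyl sulfone, which absorbs well below 320 nm, and this small, largely protonated amine should be soluble at 200 µM. That concentration is 250-fold below the buffer's and roughly a thousandfold below those at which osmolytes typically stabilise proteins. It also bears little resemblance to the substrates that specifically stabilise citrate synthase. A visible direct effect is therefore unlikely, although GST plus pridopidine would be the appropriate check if a difference appeared.

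GST could also add turbidity by unfolding, but its main transition lies roughly in the 50s °C. Its contribution at 45°C should be small beside that of citrate synthase, and the tag is present in all three conditions.

The GST trace should therefore lie highest, with a short lag followed by a rise towards a plateau over tens of minutes. The two fusion traces should overlap within replicate scatter, reaching about half the GST rise. The fits should show a roughly halved amplitude for both fusion conditions relative to GST, with no detectable difference in amplitude, rate or lag between fusion with vehicle and fusion with pridopidine. One shared curve should describe those two, while GST requires its own.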